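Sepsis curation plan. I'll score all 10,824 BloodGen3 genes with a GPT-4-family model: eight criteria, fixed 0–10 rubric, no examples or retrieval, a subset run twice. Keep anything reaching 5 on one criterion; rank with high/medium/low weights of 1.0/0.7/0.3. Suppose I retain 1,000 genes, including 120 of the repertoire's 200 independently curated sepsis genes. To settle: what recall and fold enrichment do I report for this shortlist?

Your two figures depend only on the overlap between the shortlist and the reference set. If the scores carried no information, 1,000 genes drawn from 10,824 would contain about 18.5 of the 200 curated genes, give or take about four. An overlap of 120 is far beyond that.

The scores themselves respond to what the model absorbed from text, so well-studied immune genes could be favoured by both the model and the curators. That could account for part of the enrichment and would matter if you claimed novel or sepsis-specific discovery, but it doesn't alter how many known genes you recovered. Another model version might also select different genes, particularly near the threshold of 5. That would be a different shortlist with its own figures, so recording the version is enough here. The ranking weights have no effect, because they only reorder the retained genes.

Report a recall of 60% (120/200) and an enrichment of about 6.5-fold, from 12% curated genes in the shortlist (120/1,000) against 1.85% in the repertoire (200/10,824). State that the background is BloodGen3 and that you retained 9.2% of it.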